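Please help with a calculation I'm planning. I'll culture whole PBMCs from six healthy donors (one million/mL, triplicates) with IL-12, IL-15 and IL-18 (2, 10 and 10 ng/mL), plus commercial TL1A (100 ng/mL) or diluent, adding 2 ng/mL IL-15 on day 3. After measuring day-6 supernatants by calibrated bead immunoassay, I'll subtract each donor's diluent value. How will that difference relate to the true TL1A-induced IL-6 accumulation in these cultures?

Each donor's two conditions contain the same cells and the same IL-12, IL-15 and IL-18, and both receive the day-3 addition. Subtraction therefore removes the IL-6 that would have accumulated without TL1A. What remains includes any synergy with those cytokines and any indirect production, such as monocytes responding to activated lymphocytes. Both properly count as TL1A-induced in a whole PBMC culture. Some IL-6 will be consumed or degraded over six days, but that is already part of net accumulation, which is the quantity you want.

The one thing diluent doesn't match is whatever comes with the recombinant protein, and endotoxin deserves a thought because monocytes readily make IL-6 in response to it. At a common commercial specification of less than 0.1 EU per microgram, 100 ng/mL of TL1A adds less than 0.01 EU/mL, or roughly 1 pg/mL of LPS at most. That is around or below the threshold for a monocyte response and is unlikely to contribute much in cultures already strongly stimulated by cytokines. It would take a lot roughly ten times dirtier to make this a serious competing explanation, so choose that low-endotoxin grade when ordering.

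For the calculation, dilute the supernatants into the standard curve's range, correct for dilution and average the triplicates. Subtract within each donor, then report the mean of the six differences with its confidence interval. Keep the day-3 volumes equal, and multiply by the final culture volume if you want an amount per well.

With low-endotoxin TL1A, your difference should closely estimate the true TL1A-induced IL-6 accumulation at day 6 under these cytokine conditions, within ordinary assay and well-to-well error.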